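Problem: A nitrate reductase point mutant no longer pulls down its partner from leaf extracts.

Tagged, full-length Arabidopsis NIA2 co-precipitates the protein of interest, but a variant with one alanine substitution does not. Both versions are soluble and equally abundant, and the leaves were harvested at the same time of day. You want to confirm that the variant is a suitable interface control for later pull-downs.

Labelling it an interface mutant now could misidentify an enzyme that has simply been switched off. The substitution may increase inhibitory phosphorylation at S534, which abundance and solubility checks cannot reveal.

Remedy: Precipitate wild type, the variant, S534A and the double mutant together. Measure partner and phospho-S534 per unit of recovered NIA2. Judge the variant against wild type and the double against S534A. Higher phosphorylation with restored binding in the double points to regulation, while incomplete restoration permits both explanations. If binding fails on both backgrounds, exclude misfolding before accepting a contact.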